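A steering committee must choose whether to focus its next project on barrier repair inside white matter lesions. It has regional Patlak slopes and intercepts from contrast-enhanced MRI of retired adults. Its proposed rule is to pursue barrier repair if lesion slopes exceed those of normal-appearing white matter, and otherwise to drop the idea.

A Patlak slope combines permeability with vessel surface, and in ageing brains it often tracks plasma volume (vp).

**Is the rule sound?**

No. Extra surface can mimic a faulty barrier, and reduced surface can disguise one.

**What should the committee request?**

It needs regional vp and depth-matched, within-person slope contrasts, both with and without vp adjustment. Directions vary between labs, so it should check its own.

**Can the adjusted contrast decide the project?**

No, because vp doesn't measure surface. Obtain a separate surface estimate before committing on grounds of permeability.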